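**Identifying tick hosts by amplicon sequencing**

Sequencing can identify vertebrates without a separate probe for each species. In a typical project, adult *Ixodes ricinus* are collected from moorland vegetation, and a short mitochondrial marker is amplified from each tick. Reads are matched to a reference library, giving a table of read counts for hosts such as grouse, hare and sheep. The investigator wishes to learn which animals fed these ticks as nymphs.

Most beginners call the top-ranked species the nymphal host. However, larval host DNA can survive two molts and may appear about as often as nymphal host DNA, sometimes alone. Read counts cannot date a meal. Report even single hosts as "larval or nymphal meal, stage unresolved," and retain two when contamination and misidentification are excluded, since both may be real meals. To identify nymphal hosts, collect nymphs from animals. Evidence for carryover is sparse and differs among laboratories, so check whether it holds in your system using adults reared on known, different hosts.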